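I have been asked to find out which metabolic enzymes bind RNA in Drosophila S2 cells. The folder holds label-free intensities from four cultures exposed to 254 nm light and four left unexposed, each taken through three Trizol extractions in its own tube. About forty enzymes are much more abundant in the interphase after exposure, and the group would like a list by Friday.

My difficulty is that crosslinked complexes bring extra free protein into the interphase. The unexposed tubes therefore understate background, and will do so in every replicate. Friday's list can only say "UV-enriched candidates."

I need both populations to share one extraction. I will grow SILAC-labeled cultures, irradiate one, and combine equal amounts before adding Trizol. Since methanol precipitation also collects free protein, I will recover complexes from a chloroform emulsion with lithium chloride in isopropanol.

With irradiated intensity CL and unirradiated intensity nCL, each enzyme's bound-to-free ratio is then (CL − nCL)/(2 × nCL). I will distrust anything scarce or scoring below 1.

Before calling an enzyme a binder, I want an immunoblot of equal aliquots, with and without RNase, that have never seen protease. Attached RNA slows migration, so digestion should strengthen the normal-sized band. If it does not, the question stays open. Experience with this approach comes mostly from human cells, so I will check it in ours with a known fly binder, β-tubulin and unirradiated material.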